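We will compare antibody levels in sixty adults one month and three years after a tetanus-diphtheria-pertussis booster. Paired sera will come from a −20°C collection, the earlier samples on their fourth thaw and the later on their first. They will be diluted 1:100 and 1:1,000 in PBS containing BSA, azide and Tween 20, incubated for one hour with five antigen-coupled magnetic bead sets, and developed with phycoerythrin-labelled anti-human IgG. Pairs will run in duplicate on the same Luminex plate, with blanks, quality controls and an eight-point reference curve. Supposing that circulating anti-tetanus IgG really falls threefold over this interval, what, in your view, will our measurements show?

The instrument reads phycoerythrin on the tetanus beads, which reflects IgG still able to bind the toxoid. Your earlier sera have had three extra thaws, so any damage would lower their signal and shrink the apparent decline. Turning threefold into twofold would require losing a third of their activity, or about 13% per extra thaw. IgG in whole serum is robust, and I would expect a total loss of roughly a few percent at most.

Saturation could also hide the decline, because one-month sera may reach the plateau at 1:100. Your 1:1,000 dilution and reference curve should reveal this, and any sample still above range can be diluted further.

Without specific antibody, you would see a low background, apart from occasional sera that bind the beads themselves. Serum-free blanks would miss that binding, but it should be small beside the anti-tetanus signal in boosted adults, even at three years.

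I expect your measurements to show approximately the true threefold fall, with the three-year geometric mean near a third of the one-month value. Calculate the paired ratios from dilution-corrected concentrations within the curve's working range, since raw fluorescence need not fall proportionally.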